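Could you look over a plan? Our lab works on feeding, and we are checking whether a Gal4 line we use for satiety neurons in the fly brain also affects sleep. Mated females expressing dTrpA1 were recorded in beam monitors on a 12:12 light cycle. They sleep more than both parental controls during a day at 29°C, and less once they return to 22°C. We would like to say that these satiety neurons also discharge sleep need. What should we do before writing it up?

Most people would first add video and arousal tests. You will need those to show that the inactivity is sleep, but neither locates the responsible cells, and parental controls cannot either. Many brain drivers also label the ventral nerve cord. Your satiety neurons could induce sleep while cord neurons cause the later loss, so start by removing cord expression with tsh-Gal80.

1. Confirm that your target neurons do not express tsh. If they do, this approach is unsuitable.
2. Cross the driver to UAS-dTrpA1 with and without tsh-Gal80. Prepare driver-only and effector-only controls, also with and without Gal80.
3. Image a GFP reporter in brain and cord at identical settings. Gal80 should erase the cord signal and spare the satiety neurons. Otherwise, the behaviour will be ambiguous.
4. Run all genotypes together through baseline at 22°C, 24 hours at 29°C and at least one full recovery day. Keep mated females and your light cycle, since sex and lighting can alter the phenotypes.
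5. For activation and recovery separately, calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline), using controls of matching Gal80 status.
6. Test directly whether Gal80 changes each effect. Lost significance alone does not show a change.

If induction persists and the loss disappears, brain neurons promote sleep, but the loss requires tsh-expressing cells, probably in the cord. Drop the claim about sleep need. Check that induction is comparable, though, because weaker induction could shrink a true rebound. If both phases persist, homeostasis is possible but unproven. If both disappear, neither belongs to the brain target alone.

To tie a surviving effect to the satiety neurons, next activate drivers that share your off-target expression but lack those cells. Evidence for this kind of split comes from only one driver, so let your own crosses decide whether it applies.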